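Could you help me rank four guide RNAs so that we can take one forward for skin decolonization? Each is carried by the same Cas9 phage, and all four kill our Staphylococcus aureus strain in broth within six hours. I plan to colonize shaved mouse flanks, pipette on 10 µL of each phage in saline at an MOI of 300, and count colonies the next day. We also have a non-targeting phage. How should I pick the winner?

Replace the saline with a hydrogel before ranking anything. Such small drops dry in roughly 15 minutes, and bacteria probably need hours of moisture after DNA injection to make Cas9 and its guide. All four candidates could therefore look inactive.

Mix each dose, including the non-targeting control, into about 40 µL of sterile, antimicrobial-free gel, spread it, and leave it wet. Rank guides by control mean log₁₀ CFU minus their own. Evidence for this is limited, so first pilot one guide in both vehicles and confirm that the gel stays moist for your six hours.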